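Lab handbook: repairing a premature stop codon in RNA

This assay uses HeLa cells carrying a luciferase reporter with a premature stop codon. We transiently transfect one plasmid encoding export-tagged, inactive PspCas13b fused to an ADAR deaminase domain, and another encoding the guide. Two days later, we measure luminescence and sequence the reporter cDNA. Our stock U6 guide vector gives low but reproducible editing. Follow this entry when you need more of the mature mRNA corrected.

Most people first try more spacers or a stronger export signal on the protein. Neither addresses the fact that U6-driven guides stay mostly nuclear, leaving cytoplasmic Cas13b short of guide. Change the guide cassette first. U1-driven guides are capped and exported, and can raise reporter editing around threefold.

1. Begin with about 400 bp of the human U1 snRNA promoter, which sends the transcript down the snRNA export route.
2. Make the first transcribed nucleotide adenosine. Guanosine is less effective, and pyrimidines scatter the start site.
3. Replace the whole snRNA body with a 30-nucleotide spacer followed by the direct repeat. Existing spacers transfer, but 50-nucleotide spacers tend to work less well.
4. Confirm that stem-loop 4 and the Sm site are gone. The Sm site would send the guide back into the nucleus.
5. Retain the native downstream region, about ten nucleotides, and then the U1 3′ box. The box directs end processing, so add no polymerase III terminator or polyadenylation signal. A few extra 3′ nucleotides on the guide are normal and appear harmless.
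6. Keep the export-tagged editor, and check that it has no nuclear localisation signal. Protein and guide must share a compartment.
7. Run identical spacers from U1 and U6, each against its own non-targeting control, to measure the gain for your target.
8. Check guide location by RNA FISH with Cas13 co-expressed. Unbound U1 guides appear unstable, so a faint signal without protein does not indicate a faulty cassette.

Support for this design comes mainly from transiently transfected reporters in human cell lines, and guide localisation has been shown only with CasRx, so steps 7 and 8 are worth the time. Viral delivery and animal use are untested. For nuclear jobs such as altering splicing, keep U6 and nuclear Cas13.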